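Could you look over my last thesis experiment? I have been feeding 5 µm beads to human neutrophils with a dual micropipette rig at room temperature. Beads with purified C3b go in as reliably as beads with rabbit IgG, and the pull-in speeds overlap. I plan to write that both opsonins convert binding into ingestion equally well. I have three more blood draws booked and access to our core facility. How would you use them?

Spend those draws on cells and beads shaken together, and measure how much cell-associated fluorescence survives an external quencher. Held neutrophils readily eat C3b beads, whereas suspended ones leave many stuck outside, so more pipette runs could simply repeat a misleading tie.

1. Couple an Atto647 oligonucleotide covalently to your beads. Coat at equal opsonin densities below the uptake plateau, leaving some beads unopsonized.
2. Shake roughly ten beads per cell without serum for 10–25 minutes at 37°C.
3. Move to ice and divide each tube. Add buffer to one portion and complementary BlackBerry Quencher oligonucleotide, 1 µM final, to the other. Fix ten minutes later.
4. On the cytometer, record background-subtracted means for all neutrophils, quenched (Q) and unquenched (U). The same ratio for free beads, r, should be near zero.
5. Rank within each donor by (Q/U − r)/(1 − r), which assumes the dye stays equally bright inside.

Your speeds remain useful as a description of how engulfment proceeds. Pipette contact or handling may encourage it, but that is unsettled, so match temperature, bead size, antibody source and cell isolation before blaming either.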